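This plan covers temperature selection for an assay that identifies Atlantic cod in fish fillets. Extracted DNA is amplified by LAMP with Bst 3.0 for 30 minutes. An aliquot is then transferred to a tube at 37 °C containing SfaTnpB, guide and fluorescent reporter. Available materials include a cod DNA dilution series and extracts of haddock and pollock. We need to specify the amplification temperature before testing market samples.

A hasty recommendation of 48 °C would sacrifice amplification speed to protect an enzyme that is never heated. Cooling helps when a moderately heat-tolerant nuclease shares the LAMP incubation, where retaining cleavage outweighs making abundant DNA. Here SfaTnpB meets the product afterwards, at 37 °C.

We will therefore run a conventional 50–65 °C gradient, keeping the detection step constant. Each temperature will receive replicate cod dilutions, no-template controls, haddock and pollock. We will adopt the setting that reliably detects the least cod DNA while all three kinds of control remain negative.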